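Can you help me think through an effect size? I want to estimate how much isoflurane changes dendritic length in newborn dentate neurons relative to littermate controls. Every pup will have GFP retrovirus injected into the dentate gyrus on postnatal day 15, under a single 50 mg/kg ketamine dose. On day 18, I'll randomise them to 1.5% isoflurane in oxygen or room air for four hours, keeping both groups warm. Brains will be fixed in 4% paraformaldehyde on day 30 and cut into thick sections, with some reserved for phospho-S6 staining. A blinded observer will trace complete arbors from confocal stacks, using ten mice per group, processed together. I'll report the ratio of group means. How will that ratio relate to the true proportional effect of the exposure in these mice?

Ketamine does more than immobilise the pups, since it can stimulate mTOR signalling. However, it clears within hours, precedes randomisation by three days and is given to both groups. Any lasting shared effect, like that of the injection injury or GFP, becomes part of the baseline. An interaction with isoflurane could limit extrapolation to ketamine-naive animals, but would not bias the comparison in these mice.

The oxygen carrier does differ between groups, so the exposure is strictly isoflurane plus oxygen. Four hours of oxygen at day 18 is unlikely to alter dendritic length much twelve days later, and warming removes the main thermal difference.

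Fixation and mounting shrink tissue, but processing everything together should give a common factor that cancels: 10% shrinkage in both groups leaves the ratio unchanged. Sectioning could preferentially exclude larger arbors and compress the difference, but neurons about fifteen days old are compact enough for this to be minor in thick, suitably oriented sections.

The ratio should therefore approximate the true proportional effect, within sampling error, even if absolute lengths are underestimated. A true 30% increase should give about 1.3. Attributing it strictly to isoflurane alone would require matching the carrier gas.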